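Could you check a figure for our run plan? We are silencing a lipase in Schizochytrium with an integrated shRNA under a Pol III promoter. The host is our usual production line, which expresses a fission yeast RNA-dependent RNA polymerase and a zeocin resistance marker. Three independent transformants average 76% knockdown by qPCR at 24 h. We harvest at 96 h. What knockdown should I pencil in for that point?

Pencil in about 76%. An early reading needs discounting in ordinary Schizochytrium, where shRNA silencing fades during a culture even with a steady promoter, possibly because there is no RNA-dependent RNA polymerase to amplify it. In such a host I would provisionally take off about 20 points by 96 h. Your line already expresses the fission yeast polymerase, which stabilises silencing, so that deduction does not apply. Carry the measured value forward, mark it as a projection from 24 h, and confirm it with your harvest sample.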